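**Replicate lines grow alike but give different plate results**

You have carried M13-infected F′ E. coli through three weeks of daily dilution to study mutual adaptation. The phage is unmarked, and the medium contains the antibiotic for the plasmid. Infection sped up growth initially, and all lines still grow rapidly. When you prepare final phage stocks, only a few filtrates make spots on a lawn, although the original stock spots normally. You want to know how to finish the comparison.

The usual practice is to transfer infected culture alone and take good growth as reassurance, but growth does not report infection. M13 can disappear from most lines while they continue to thrive, and neither an early benefit nor plasmid selection prevents this. Long-infected cells hold fewer phage genomes and release less phage, so uninfected daughters are the probable explanation. Host resistance has not been ruled out.

Check the negative lines by PCR for phage genes, as defective or integrated copies may survive. Do not count these lines as productive infections. Then restart from the original stocks or from frozen samples that still yield phage, feeding in susceptible cells at every transfer.

1. Prepare each day's overnight culture of uninfected ancestor from frozen stock, using the passage medium.
2. Make a 1:100 dilution of it.
3. Load each well with 196 µl of medium, 2 µl of the previous whole culture and 2 µl of that dilution.
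4. Confirm that f = A/(A + E) is near 0.01, where A and E are volume times density for the ancestral and transferred cells. Change the dilution if necessary.
5. Supplement the uninfected controls equally, since this procedure adds gene flow along with horizontal transmission.
6. Every five passages and at completion, apply 2 µl of filtrate from each well to a 0.7% agar overlay seeded with susceptible ancestor. Include controls to reveal cross-contamination, and follow negatives with PCR. Spots show production without measuring the share of infected cells.
7. Measure the evolved phage's effect on the ancestor, which may suffer even where evolved hosts do well.

Avoid large supplements if the hosts are meant to evolve, since 50% displaces half the population daily. The 1% level is workable but is not a proven optimum. If mainly vertical transmission is itself your treatment, omit the supplement and start extra replicates to allow for losses.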